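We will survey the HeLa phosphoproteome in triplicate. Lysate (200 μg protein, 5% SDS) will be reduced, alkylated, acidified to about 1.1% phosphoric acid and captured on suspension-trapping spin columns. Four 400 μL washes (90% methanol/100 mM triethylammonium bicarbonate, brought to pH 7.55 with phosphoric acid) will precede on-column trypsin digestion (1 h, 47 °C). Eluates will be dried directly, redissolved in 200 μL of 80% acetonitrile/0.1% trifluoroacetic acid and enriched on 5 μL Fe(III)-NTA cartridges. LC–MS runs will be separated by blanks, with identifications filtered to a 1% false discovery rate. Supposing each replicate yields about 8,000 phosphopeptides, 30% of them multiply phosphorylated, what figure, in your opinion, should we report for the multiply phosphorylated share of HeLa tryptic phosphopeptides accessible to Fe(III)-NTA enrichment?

If 30% proved wrong despite consistent triplicates, clean blanks and a 1% false discovery rate, I would look for a selective loss shared by every sample. Poorer detection of multiply phosphorylated peptides is one, but that qualifies any LC–MS census. What worries me here is phosphate reaching the iron.

I would expect four washes to remove the initial acid, except that the wash itself contains phosphate, roughly tens of millimolar after titration. If about 5–10 μL stays behind, something like 100 nmol or more enters the digest. Drying removes the bicarbonate buffer but leaves phosphate, and nothing desalts it. That compares with roughly 1–2 nmol of phosphopeptides and is probably comparable to the cartridge's iron sites. Singly phosphorylated peptides should lose this competition first, because multiply phosphorylated ones bind through several groups. Even 8,000 identifications would not exclude that bias.

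I would therefore report 30% only as the share observed with this preparation. The share accessible to Fe(III)-NTA is probably lower, by an amount these data cannot supply. To measure it, I would replace phosphoric acid with trifluoroacetic acid in both the acidification and the wash, or desalt before enrichment. Run alongside the present method, this should recover more singly phosphorylated peptides.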